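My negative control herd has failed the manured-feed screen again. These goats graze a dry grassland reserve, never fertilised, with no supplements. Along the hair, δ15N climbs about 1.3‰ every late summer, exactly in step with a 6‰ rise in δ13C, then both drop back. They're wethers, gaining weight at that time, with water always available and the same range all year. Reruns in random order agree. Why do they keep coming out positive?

Your goats are most likely switching to wild C4 plants in late summer, and those plants are higher in δ15N than the rest of their forage. The signal is real, but the screen can't distinguish it from manured feed.

A 6‰ rise in δ13C means roughly 40 to 45 percentage points more C4 in the diet. Those plants would need to be only about 3‰ higher in δ15N to give your 1.3‰, which is quite plausible in dry grassland. Weight gain, constant water and the use of wethers leave little room for a physiological stress explanation.

I'd consider these causes, in order:

1. The C4 plants are naturally enriched. Amaranths and saltworts tend to be more so than grasses, and the contrast grows if the rest of the diet includes legumes. The gap is absent or reversed in some vegetation, so check it on your reserve. You would see it between plant types growing side by side.
2. The late summer forage grows on enriched patches. Ground around troughs, shade and bedding sites is effectively manured by the goats themselves. The same plant species would read higher there than on open range.
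3. The vegetation as a whole rises in δ15N as the season dries. The same species at the same spot would then change between visits, although this explains the exact synchrony less well.

To separate them, watch what the goats eat and sample about five plants of each main species in spring and late summer, both near and away from their resting places. Collect fresh faeces too, since they reflect the past few days of feeding. Allow for hair growth and turnover when matching dates. Multiply the δ15N gap between C4 and C3 forage by the rise in the C4 share of dietary nitrogen, and subtract that from your 1.3‰. If the remainder is within error of zero, the diet switch is enough to explain it.

For the screen, stop treating a joint rise as a positive. Fit δ15N against δ13C in these goats, and flag only animals above the prediction interval, allowing for repeated segments from each individual. Validate that on a second unmanured herd and one known to eat manured feed. If they overlap, hair alone won't do it, and you'll need to measure the feed directly.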